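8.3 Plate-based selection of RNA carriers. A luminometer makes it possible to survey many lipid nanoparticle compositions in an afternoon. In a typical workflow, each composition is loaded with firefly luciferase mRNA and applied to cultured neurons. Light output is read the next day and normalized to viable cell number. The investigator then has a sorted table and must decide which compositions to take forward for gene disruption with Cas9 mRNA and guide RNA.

Advancing only the top rows risks discarding the best editor. Luciferase, like GFP, reports on a single transcript much shorter than Cas9 mRNA, and it requires no guide. Because carrier performance depends on payload, a several-fold signal advantage may accompany poorer editing. A more precise instrument cannot remove this problem. Direct evidence is sparse and concerns GFP, so the agreement for any given panel must be checked experimentally.

Use luminescence to verify delivery, then retain chemically varied, well-tolerated candidates from across the signal range. Reformulate each with Cas9 mRNA and a common chemically modified guide in a 1:1 mass ratio. A suitable starting dose is 125 ng total RNA for 20,000 cells in 100 µL, accompanied by a lower dose to guard against saturation. Treat at least three wells per condition, and allow about two weeks for indels to accumulate before sequencing.

Rank candidates by ratios of mean indel fractions at equal dose and time, taking viability into account. Verify the choice with independently prepared particles and cells. Where batch variation covers the difference, prefer lower toxicity and cost.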